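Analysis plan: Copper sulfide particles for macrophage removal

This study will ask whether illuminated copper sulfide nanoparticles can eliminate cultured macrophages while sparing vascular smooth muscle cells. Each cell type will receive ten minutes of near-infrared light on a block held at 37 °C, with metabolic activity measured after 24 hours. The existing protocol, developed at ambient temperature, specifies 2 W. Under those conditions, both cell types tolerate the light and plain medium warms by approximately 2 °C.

The working power will be fixed before any particle effect is analyzed. We will presume that 2 W is harmful on the block, since a physiological starting temperature can cut light-only tolerance roughly three- to fivefold. Thermal dose calculated from medium temperature will not count as evidence of safety, because it can be negligible even when cells are lost.

Particle-free cultures of each type will receive 0, 0.2, 0.4, 0.6, 0.8 and 1 W under final assay conditions. The expected reduction has not been established for these cells, so the series will extend downward if 0.2 W causes loss.

Viability will be the blank-corrected signal divided by that of unirradiated wells kept equally long on the block. Counts and death staining will corroborate it. The selected power must lie below the first decline in the more sensitive type and retain 90% viability across three experiments. A nonsignificant difference alone will not qualify.

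The main analysis will compare untreated, light-only, particle-only and combined wells, using a nontoxic loading followed by washing. Killing will be attributed to particle heating only if both single treatments preserve viability.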